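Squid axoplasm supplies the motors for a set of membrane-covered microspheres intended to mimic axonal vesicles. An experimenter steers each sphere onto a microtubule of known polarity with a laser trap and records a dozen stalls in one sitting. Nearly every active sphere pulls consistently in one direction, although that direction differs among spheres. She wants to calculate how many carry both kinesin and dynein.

Only the patch facing the microtubule can pull. Suppose a sphere with both motors presents a plus-pulling patch with probability p. If it cannot turn, later stalls repeat that single draw and reveal nothing about other patches.

Lifting it, switching the trap off so it tumbles, and replacing it makes a new draw. Across n independent active placements, all are plus-ward with probability pⁿ and all minus-ward with probability (1−p)ⁿ. Their sum is the chance of missing a motor. Estimate p from first placements, then retest until both directions appear or the sum falls below 0.05.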